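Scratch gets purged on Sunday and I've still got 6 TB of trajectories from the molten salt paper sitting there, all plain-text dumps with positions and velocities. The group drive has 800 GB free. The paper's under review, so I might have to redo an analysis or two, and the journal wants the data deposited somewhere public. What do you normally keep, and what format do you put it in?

I would keep everything needed to rerun the simulations, plus compressed production positions, and retain velocities only where an analysis used them.

1. Copy the inputs, force fields, starting configurations, restarts, logs, scripts and figure data today, noting software versions. Ask for a purge extension too.
2. Convert positions to XTC at 0.001 nm precision with MDAnalysis. Expect files roughly ten to twenty times smaller than your dumps, or 300 to 600 GB. Keeping one frame per picosecond may save much more and usually suffices for structure and diffusion. Unwrap before thinning, and keep a topology.
3. Extract any charge currents, stresses or heat fluxes at full time resolution, because thinning ruins Green-Kubo integrals. For velocity autocorrelations, keep about 100 ps of closely spaced frames per state point in TRR or H5MD, since XTC stores no velocities.
4. Convert one run and reproduce a figure from it, checking units and frame times. Then process the rest in parallel and verify the copies with checksums.
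5. Deposit the small files and representative trajectories with a README on Zenodo, which provides a DOI and normally allows 50 GB per record.

If your center has tape storage, park the originals there until acceptance. Compressing the text alone usually saves only a factor of two or three, so it would still overflow the group drive.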